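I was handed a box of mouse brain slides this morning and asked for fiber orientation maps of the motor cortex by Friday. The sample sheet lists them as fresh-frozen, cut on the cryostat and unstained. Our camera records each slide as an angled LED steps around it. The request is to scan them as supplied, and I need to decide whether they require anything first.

Cortex makes me think about preparation. With paraffin blocks, I would measure scattering before dewaxing, because xylene leaves gray matter orientations buried in noise and staining only partly rescues them. But these sections are fresh-frozen. They never went through embedding or dewaxing, and such tissue works without wax.

I will scan them as supplied, lighting at about 45° in 15° steps around the full circle. After the normal diffuser correction, I will turn each pair of opposite peaks into an orientation using (φ₁ + φ₂)/2, modulo 180°.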